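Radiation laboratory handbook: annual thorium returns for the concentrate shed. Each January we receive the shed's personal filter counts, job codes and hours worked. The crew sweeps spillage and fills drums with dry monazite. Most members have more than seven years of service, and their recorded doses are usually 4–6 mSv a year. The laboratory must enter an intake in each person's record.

A return based only on filters could be several times too low.

1. Verify coarse-dust sampling efficiency, job grouping and breathing rate, because each can hide intake.
2. Obtain repeated 24-hour urines or lung counts from the most exposed, where detectable, because these bypass the sampler.
3. Subtract unexposed controls' background, because diet contributes thorium.
4. Divide by the ICRP Type S prediction for 1 Bq/day, using measured particle size and individual service, to obtain daily intake.
5. Compare matching years and reassess persistent discrepancies individually, because no universal multiplier exists.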